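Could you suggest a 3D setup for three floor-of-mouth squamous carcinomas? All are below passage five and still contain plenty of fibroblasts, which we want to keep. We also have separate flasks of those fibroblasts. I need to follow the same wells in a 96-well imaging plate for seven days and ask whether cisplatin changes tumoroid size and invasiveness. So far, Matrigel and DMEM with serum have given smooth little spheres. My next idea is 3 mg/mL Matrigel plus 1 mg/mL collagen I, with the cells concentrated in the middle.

Leave out the collagen. It activates your fibroblasts, whose pulling typically destroys such gels after about five days, and the shrinking area can pass for a cisplatin response. Even 0.375 mg/mL can cause this. Use pure Matrigel for stability and stimulate invasion through the feed.

1. Bring your fibroblasts, ideally myofibroblastic and near passage four, to 80–90% confluence in DMEM/F12 with 10% fetal bovine serum. Harvest the medium, spin it, pass it through a 0.22 µm filter and freeze one pooled batch at −80°C.
2. Combine it 1:1 with complete Endothelial Cell Growth Medium 2, which contributes EGF, FGF2, IGF1 and VEGF. Do not substitute low-serum DMEM, because 2.5% serum will not maintain the fibroblasts. Endothelial medium alone also loses them during expansion on plastic.
3. Coat each well with 30 µL of 4 mg/mL Matrigel and allow two hours for setting.
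4. Overlay another 10 µL and, while it is still liquid, inject 5,000 cells in 5 µL centrally. Dispersed cells grow slowly and stay small. If you do not need embedding, spot on the surface, which gives faster, more irregular growth and is the format already used for week-long drug assays.
5. Add the mixed medium. Replacing it every two or three days is sensible, though untested.
6. Carry untreated wells from all three patients to the endpoint. Look for gel retraction, particularly from day five, and for fibroblasts spreading across the plate bottom.
7. Record area and complexity, which is perimeter²/(4π × area). A circle scores one, and irregular outlines score higher.
8. Stain for E-cadherin and vimentin to verify that both populations remain. Cells positive for both suggest partial epithelial–mesenchymal transition, so exclude them from fibroblast counts.

The support for this is narrow and mostly qualitative, so treat step 6 as your own validation. Longer runs or irradiation would need separate testing.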